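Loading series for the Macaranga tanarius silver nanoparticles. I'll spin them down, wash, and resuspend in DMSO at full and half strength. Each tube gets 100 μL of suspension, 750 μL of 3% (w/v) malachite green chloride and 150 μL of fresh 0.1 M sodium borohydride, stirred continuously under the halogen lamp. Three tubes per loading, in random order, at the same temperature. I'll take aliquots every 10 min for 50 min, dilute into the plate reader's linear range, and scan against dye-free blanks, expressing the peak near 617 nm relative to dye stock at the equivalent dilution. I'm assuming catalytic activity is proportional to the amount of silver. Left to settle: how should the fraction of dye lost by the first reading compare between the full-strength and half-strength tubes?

I'll start with what is actually in each millilitre. The dye contributes 22.5 mg, or about 62 µmol, and the borohydride contributes 15 µmol. Each dye cation needs one hydride to become colourless leucomalachite green. One hydride per borohydride would therefore remove about a quarter of the dye, and perfect use of all four would barely approach complete removal. The reductant is limiting, and some will be lost as hydrogen in the unbuffered dye solution.

Does borohydride need the silver? Malachite green is an electrophilic cation that accepts hydride directly, without a catalyst or light. For loading to control the first reading, that reaction would have to be slow over ten minutes. At roughly 62 mM dye and 15 mM borohydride, I expect it to run largely to completion within seconds to a minute or so. Silver could speed it up or divert some hydride into hydrogen, but doubling a rate doesn't double the yield once the reagent has run out.

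The other ingredients seem less important. DMSO is 10% in every tube, and the lamp's heating is matched. Light penetrates very little of such concentrated dye, so photocatalysis is unlikely to remove much of it. The particles and their plant coating could adsorb some, but hardly a meaningful share of 22.5 mg. The poorly soluble leuco product may cloud the aliquots, which dye-free blanks won't correct, so I'd clarify them before reading.

I expect about the same fraction lost at both loadings by ten minutes, a ratio near one instead of two, followed by little further change. The plateau will mainly reflect usable hydride, even if catalytic activity really is proportional to silver. I'd run a particle-free tube with 100 µL DMSO to confirm this. To measure catalysis, I'd use micromolar dye at controlled pH, read continuously from mixing and subtract the uncatalysed rate, or switch to 4-nitrophenol with excess borohydride.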